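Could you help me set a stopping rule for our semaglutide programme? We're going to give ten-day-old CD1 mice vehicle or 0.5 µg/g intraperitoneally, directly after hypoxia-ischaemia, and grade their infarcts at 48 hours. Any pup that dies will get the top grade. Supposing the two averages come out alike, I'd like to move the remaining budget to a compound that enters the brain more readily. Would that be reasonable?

Stopping there would mistake a failed dose for a failed drug. Expect no improvement at 0.5 µg/g, along with early hypoglycaemia lasting into the next day. Don't rush to blame penetration, since semaglutide raises brain cAMP in uninjured pups, indirectly suggesting receptor activation.

Measure glucose in both injured groups at half an hour, two hours and one day. Show deaths and survivors' grades separately, as top grades for deaths can conceal benefit. Spend the next litters on a single 0.25 µg/g dose plus 2 mg/g oral glucose, which is about as protective as exendin-4, and base your budget decision on its comparison with vehicle plus glucose.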